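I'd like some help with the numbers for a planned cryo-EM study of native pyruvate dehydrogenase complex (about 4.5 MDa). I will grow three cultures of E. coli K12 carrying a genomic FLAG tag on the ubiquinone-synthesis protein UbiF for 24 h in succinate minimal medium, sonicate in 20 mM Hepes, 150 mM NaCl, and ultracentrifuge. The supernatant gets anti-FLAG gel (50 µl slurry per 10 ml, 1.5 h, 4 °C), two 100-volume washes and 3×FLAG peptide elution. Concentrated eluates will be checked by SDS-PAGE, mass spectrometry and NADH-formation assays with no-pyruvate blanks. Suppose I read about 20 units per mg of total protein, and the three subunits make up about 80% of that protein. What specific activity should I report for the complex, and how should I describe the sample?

Your tag is on UbiF, so it is fair to ask whether you would be selecting a special UbiF-bound fraction of the complex. That would require UbiF to bridge most of the recovered particles to the resin. It has no established role as a partner of this complex, whereas abundant, highly multivalent assemblies can stay on antibody resin through weak direct contacts. Peptide elution fits either route, since it also displaces proteins that cross-react with the antibody. Direct binding is much likelier, and your mass spectrometry will show whether there is enough UbiF to suggest otherwise. An untagged preparation would settle the capture mechanism, but you don't need it to calculate activity.

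Ultracentrifugation could also pellet some of a 4.5 MDa particle, but that would mainly cost yield, which is already accounted for when you divide by recovered protein.

Report about 20 U/mg total protein as measured, and about 25 U/mg complex (20/0.8) as a purity-corrected estimate. Define a unit as 1 µmol NADH per minute, give the assay temperature and pH, and say how you estimated purity. Describe the sample as active, endogenous, untagged E. coli pyruvate dehydrogenase complex, about 80% pure, recovered by anti-FLAG chromatography from a strain carrying FLAG-tagged UbiF, without implying an interaction between them.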